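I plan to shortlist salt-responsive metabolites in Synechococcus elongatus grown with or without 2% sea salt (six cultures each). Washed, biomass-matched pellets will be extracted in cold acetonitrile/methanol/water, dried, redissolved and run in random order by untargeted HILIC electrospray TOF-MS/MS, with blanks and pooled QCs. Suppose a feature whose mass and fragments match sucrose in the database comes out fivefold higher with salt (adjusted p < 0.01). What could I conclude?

A Synechococcus elongatus cell growing in 2% sea salt exports sodium and accumulates sucrose to balance the external osmotic pressure. A higher sucrose signal is therefore physiologically expected. The question is whether that state survives harvesting.

The most abrupt moment is the wash. In water or salt-free medium, the salt-adapted cell takes up water within seconds and can release solutes through mechanosensitive channels, while the control cell experiences much less shock. The loss could be substantial, but it would shrink the difference rather than create it. An isotonic wash largely avoids this.

The cell then waits in a dark pellet, where photosynthesis stops and it starts drawing on reserves. Phosphorylated intermediates change within seconds, but a large sucrose pool turns over much more slowly. A few cold minutes are very unlikely to generate a fivefold difference, and the cold solvent then largely stops metabolism.

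Once extracted, sucrose tolerates drying and redissolving, but it may travel with residual salt. This can suppress ionisation or favour sodium and chloride adducts, which pooled QCs would not necessarily reveal. To explain the result, salt would have to enhance that particular ion fivefold. After washing and chromatography this is unlikely, and agreement among adducts in the existing data would check it.

The reasonable conclusion is that a disaccharide, very probably sucrose, accumulates with salt and belongs on the shortlist. The identification remains putative because disaccharide isomers share a mass and many fragments, although the organism's physiology strongly favours sucrose. Fivefold describes the relative signal in washed pellets and may understate the difference in growing cells. An authentic standard would confirm retention time, and labelled sucrose added to isotonically washed pellets would allow quantification.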